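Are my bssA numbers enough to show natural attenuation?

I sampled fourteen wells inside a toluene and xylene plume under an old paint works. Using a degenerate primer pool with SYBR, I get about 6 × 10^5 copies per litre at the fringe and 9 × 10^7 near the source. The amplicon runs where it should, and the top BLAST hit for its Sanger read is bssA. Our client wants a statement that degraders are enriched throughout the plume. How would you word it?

For now, write "apparent bssA copies, which non-specific amplification may have inflated". Broad primers can amplify unrelated genes, and SYBR counts them all. A gel cannot distinguish products of similar length, and a Sanger read can look right even when most distinct sequences in the tube cannot be identified as bssA. Your values are not strict upper bounds either, because extraction losses and missed variants pull them down.

The first two steps below matter most.

1. Sample uncontaminated wells at the works. Clean groundwater can give apparent counts above the detection limit, and your fringe values may prove indistinguishable from that background.
2. Deep-sequence products from source, fringe and clean wells. Attach adapters to every primer in the pool and retain the qPCR proportions, so that the library reflects your assay.
3. Merge and quality-filter the reads, then cluster at about 97% identity. Search a general nucleotide database, since a bssA-only collection cannot identify unrelated genes.
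4. Begin with thresholds of 70% identity and 70% coverage against known bssA. Read the annotations, as a strong hit may be to another gene. Place candidates in a tree with verified references and pyruvate formate lyase as an outgroup.
5. Mark clusters as target, off-target or unresolved. Calculate f = target reads / total quality-filtered reads for each sample, with and without unresolved reads in the numerator. Use reads because clusters differ in abundance.
6. Multiply apparent copies by f and repeat the comparison with clean wells. Purification and reamplification alter proportions, so this is a sensitivity check and cannot be reported as a validated correction. If the difference disappears or f is low, design new primers from your confirmed sequences and retest.

Even confirmed genes show only potential, so measure benzylsuccinates to support the attenuation claim. Genes and metabolites do not always occur together, and failing to find either does not rule out degradation.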